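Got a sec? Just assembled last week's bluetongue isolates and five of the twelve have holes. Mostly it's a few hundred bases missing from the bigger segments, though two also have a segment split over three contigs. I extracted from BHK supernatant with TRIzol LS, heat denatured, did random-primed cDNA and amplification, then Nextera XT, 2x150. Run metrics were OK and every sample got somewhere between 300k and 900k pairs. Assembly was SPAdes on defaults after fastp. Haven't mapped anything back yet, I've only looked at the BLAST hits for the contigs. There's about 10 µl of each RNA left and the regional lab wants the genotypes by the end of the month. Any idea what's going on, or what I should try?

Most likely uneven amplification has left thin patches or tripped up SPAdes. Before using any RNA, map reads to your contigs and the closest reference for each segment, then inspect the gaps.

- If reads span them, it's the assembly. Trim any amplification tag, normalise to 100x and rerun with --rnaviral or MEGAHIT.
- If depth collapses, sequence deeper for thin patches, or use RT-PCR and Sanger for empty ones. With mostly hamster reads, regrow and enrich dsRNA with 2 M LiCl.
- If the split contigs overlap but disagree, suspect mixed infection, especially with two versions of segment 2.

For gap filling, denature 2 µl RNA at 95°C, snap-chill and make one cDNA for all the PCRs. Serotype rests on segment 2, so you may be able to report most isolates already.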